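Beside the brain of a hatchling flatworm, where the ovaries will form, many cells express the germ cell marker nanos. More than half lack a second marker, piwi-1, and are probably ordinary body cells. Scoring more animals only makes the overcount more precise. Replication cannot repair a label that groups different populations under one name.

**Exercise**

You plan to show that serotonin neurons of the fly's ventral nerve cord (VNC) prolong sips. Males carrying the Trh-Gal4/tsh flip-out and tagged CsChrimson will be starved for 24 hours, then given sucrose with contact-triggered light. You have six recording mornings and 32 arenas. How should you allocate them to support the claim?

**Solution**

Like nanos, the intersection is being trusted to pick out one population. Its extra members are a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. Position suggests that the SEL cells respond to sugar, so spending all six mornings on this genotype could yield a precise effect assigned to the wrong place. A second stain corrects the flatworm count, but here staining only reveals the candidates. Separating their effects takes another experiment.

First count effector-positive SEL and PLP cells in several serotonin-stained brains. Give perhaps three mornings to the intersection, with unlit siblings and illuminated genetic controls. Reserve the others for a selective SEL driver and for flies whose residual brain expression is verifiably removed. Until those tests are done, report any lengthening of sips in starved flies as an effect of VNC, SEL and PLP cells combined.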